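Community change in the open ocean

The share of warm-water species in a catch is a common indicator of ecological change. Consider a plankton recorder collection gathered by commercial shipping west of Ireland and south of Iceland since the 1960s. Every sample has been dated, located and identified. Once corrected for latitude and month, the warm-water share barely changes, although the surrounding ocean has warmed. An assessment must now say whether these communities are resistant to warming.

First establish whether the sampled waters warmed at all. Using one gridded product, estimate temperature = month effect + a × centered latitude + b × year for each entire province. Repeat for only the visited cells and months, keeping the indicator's weighting, and compare the two values of b with their uncertainties.

Regional warming here is only about 0.1–0.2°C per decade. An east–west displacement of shipping can offset all of it or more, and correcting for latitude offers no protection. If the visited waters did not warm, an unchanged community is no evidence of resistance.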